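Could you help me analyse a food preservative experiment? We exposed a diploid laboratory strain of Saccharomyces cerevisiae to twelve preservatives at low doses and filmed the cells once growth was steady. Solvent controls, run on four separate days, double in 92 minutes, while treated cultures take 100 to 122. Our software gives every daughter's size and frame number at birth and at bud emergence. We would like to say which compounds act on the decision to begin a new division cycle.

Make your readout the time from birth to budding, compared between cells of equal birth size. This choice matters more than any statistical detail. Across doubling times of about 86–124 minutes, such daughters spend nearly the same time in G1, whereas their log volume gain is growth rate multiplied by that time. Your slowest treatment would reduce it by about a quarter through growth alone. Judged by size, that compound would seem to release a G1/S brake, and a real delay could be cancelled out.

First, test the premise, because chemical slowing may not behave like nutritional slowing. Film untreated cells on carbon sources covering roughly 92–122 minutes per doubling, and see whether the curves of G1 duration against birth size lie together. Agreement supports the approach, although extending it to preservatives remains an assumption. Do not extend it to harsher doses or mother cells.

Next, collect at least 100 daughters per condition, counting only those with 100 minutes or more of movie left at birth. Otherwise you will favour quick budders.

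For each compound, take the range shared by the central 80% of treated and control birth sizes, and divide it into ten equally wide bins. Calculate treated minus control median duration within each. The mean of those differences is your score, with positive values indicating delay.

Then run a rank-sum test in each bin and combine them by Fisher's method, comparing −2Σln P with a chi-squared distribution on 20 degrees of freedom. Begin with a threshold of 0.001. Score your four controls against one another to gauge false alarms and fix the smallest credible effect, and repeat promising compounds with 300 daughters.

Finally, inspect size-matched volume gain. If it drops while timing holds, the compound just slows growth. A true shortening should also reduce gain, so distrust one that does not. A delay with reduced gain is ambiguous in very slow cultures. Since your endpoint is budding, confirm with a commitment marker, such as Whi5 leaving the nucleus, before claiming an effect on the decision itself.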